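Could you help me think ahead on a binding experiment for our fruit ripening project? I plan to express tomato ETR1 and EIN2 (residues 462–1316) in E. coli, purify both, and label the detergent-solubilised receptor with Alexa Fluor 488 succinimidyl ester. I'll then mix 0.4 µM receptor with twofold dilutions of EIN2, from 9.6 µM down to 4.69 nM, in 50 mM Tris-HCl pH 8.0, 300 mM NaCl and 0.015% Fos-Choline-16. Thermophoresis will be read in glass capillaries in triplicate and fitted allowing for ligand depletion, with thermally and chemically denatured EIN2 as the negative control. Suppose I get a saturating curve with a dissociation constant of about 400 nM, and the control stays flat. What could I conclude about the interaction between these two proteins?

The first thing I would check is whether 0.4 µM receptor lets you measure a dissociation constant of the same size. Depletion is appreciable, so half-saturation would fall near 600 nM total EIN2, but your fit accounts for that. The affinity would only become poorly defined if it were many times tighter. Your highest concentration gives about 96% occupancy and your lowest less than 1%, so both plateaus are covered.

The other question is whether something besides binding could move the signal. Thermophoresis responds to the dye's surroundings, and your Fos-Choline-16 is well above its critical micelle concentration, so EIN2 might associate with the detergent around the receptor. To mislead you, that association would have to saturate at low micromolar concentrations despite competing empty micelles, and also disappear on denaturation, which usually makes proteins stickier. That seems unlikely for a construct lacking the membrane domain. A flat control prepared in the same buffer also argues against a buffer gradient or a bulk effect of protein, which reaches only about 1 mg/ml.

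You could therefore conclude that tomato ETR1 binds directly to EIN2 residues 462–1316 in vitro, with a dissociation constant of about 400 nM under these conditions. The interaction needs neither another plant protein nor the membrane domain of EIN2, and its loss on denaturation supports specific recognition of the native protein. That is consistent with the two being partners in ethylene signalling, although the stoichiometry, the effect of ethylene and the contribution to ripening would each need their own experiment.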